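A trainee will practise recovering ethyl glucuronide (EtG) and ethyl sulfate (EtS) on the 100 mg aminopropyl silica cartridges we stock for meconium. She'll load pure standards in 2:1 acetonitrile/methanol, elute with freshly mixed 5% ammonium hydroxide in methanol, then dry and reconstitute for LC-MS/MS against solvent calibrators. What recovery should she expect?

The usual worry is ammonia evaporating from the eluent, but hers will be fresh.

Comparing a processed sample with clean calibrators can mislead when the sample brings other substances that blunt detection. With meconium, this eluent releases interferences that probably lower the signal. That is why meconium calls for ammonia in acetonitrile to collect EtS, followed by methanolic formic acid at 1% to remove impurities and 3% to collect EtG.

Those interferences have to come from the specimen, however, and she is loading only standards and solvent. She should expect over 95% recovery of both compounds. Have her elute them together with the methanolic ammonia and read them against the solvent calibrators, as planned.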